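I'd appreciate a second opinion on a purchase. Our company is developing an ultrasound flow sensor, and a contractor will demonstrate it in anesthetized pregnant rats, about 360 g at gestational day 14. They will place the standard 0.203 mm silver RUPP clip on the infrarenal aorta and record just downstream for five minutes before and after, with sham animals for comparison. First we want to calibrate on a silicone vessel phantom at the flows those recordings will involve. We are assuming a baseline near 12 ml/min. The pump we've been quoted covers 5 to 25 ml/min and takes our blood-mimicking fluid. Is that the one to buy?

What flow will the sensor actually see? A baseline of 12 ml/min seems plausible, and the pump covers it. The RUPP model is usually described as lowering uterine perfusion pressure by about 40 percent. Applying that figure to flow gives about 7 ml/min, which also fits. But does it apply here?

That figure describes pressure in an animal that has had time to adapt. Blood can reach the lower body through collateral vessels, and much of it rejoins beyond your probe. The sensor sees mainly what squeezes through the clip, during the first five minutes.

How much room is there? The aorta is roughly 1.5 to 2 mm across. The clip flattens it into a 0.203 mm gap, and that gap must also hold two layers of vessel wall. The remaining lumen could be well under 0.1 mm high.

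What would such a slit pass? I'll assume it is 2 mm wide and 1.5 mm long, with a 60 mmHg drop. A height of 0.05 mm gives roughly 2 ml/min. A height of 0.03 mm gives about 0.4. These are rough estimates, because viscous flow scales with the cube of the height. Still, they fall well below the pump's minimum.

Could downstream dilation rescue the flow? Only a little, since the clip would be the main resistance. Could anesthesia or animal size change my view? Anesthesia tends to lower the driving pressure, and a large rat's thicker wall leaves less lumen. The shams should stay in range, but they don't test the low end.

I would not buy this pump as your only calibration source. I think flow just after clipping will probably be below 5 ml/min, and it could approach zero. I would choose a system covering about 0.1 to 25 ml/min with your fluid, and include a stopped-flow point in the calibration.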